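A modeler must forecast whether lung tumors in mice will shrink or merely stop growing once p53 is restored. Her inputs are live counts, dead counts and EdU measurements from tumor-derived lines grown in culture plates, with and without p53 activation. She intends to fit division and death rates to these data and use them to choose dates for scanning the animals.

Live cell number follows dN/dt = (b − d)N, so shrinkage requires the death rate d to exceed the division rate b. Each measured rate reflects both p53 and the cells' surroundings. Plastic can reveal the fall in b while hiding the rise in d, wrongly predicting stasis.

Therefore, assess death in intact Matrigel cultures, with monolayers for comparison. Include p53-driven killing if dead / (live + dead) and cleaved caspase-3 both exceed matched vehicle controls. Agreement with tumors is only qualitative, and reports across labs conflict, so check tumor TUNEL staining and calibrate rates in animals.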